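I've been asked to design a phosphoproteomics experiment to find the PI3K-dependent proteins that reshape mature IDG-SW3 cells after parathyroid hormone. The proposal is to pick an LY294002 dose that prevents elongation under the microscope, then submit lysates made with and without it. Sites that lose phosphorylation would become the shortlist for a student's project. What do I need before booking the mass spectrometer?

The whole shortlist assumes that stopping elongation with LY294002 implicates PI3K. I expect the drug to stop it, but I also know that wortmannin, which is more selective, doesn't in these cells. If the reason is an LY294002 off-target, which is only one possibility, I'd hand the student proteins from the wrong pathway. More replicates would just reproduce the error.

So my first experiment is a small imaging plate with both of these unrelated compounds. I'll take LY294002 through a range ending at 25 µM and wortmannin through one ending at 1 µM. I'll add fresh wortmannin along the way, in case decay explains its failure. Sister wells will give me early and late phospho-Akt, and any remaining or recovering signal means I redo the dosing before trusting the images.

With Akt phosphorylation held down by each drug, I can decide. If both abolish elongation, I'll book the run with both and prioritize sites they both reduce. If only LY294002 does, I'll postpone the booking and propose redirecting the project toward what else that drug hits.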